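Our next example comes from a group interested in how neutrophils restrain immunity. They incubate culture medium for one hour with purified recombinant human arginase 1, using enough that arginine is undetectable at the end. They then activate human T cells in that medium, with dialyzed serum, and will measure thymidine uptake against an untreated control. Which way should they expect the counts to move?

Most of you would predict a fall, and you would be right. That prediction becomes risky when living neutrophils condition the medium, because they release a small stimulant within minutes, while their arginase needs two or three days to win out. An early harvest can then boost division. But this medium received only purified enzyme. No neutrophils supplied a stimulant, and the arginine is already gone, so the short incubation changes nothing. Predict suppression, divide counts by the activated control, and confirm with medium in which the enzyme was inhibited throughout.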